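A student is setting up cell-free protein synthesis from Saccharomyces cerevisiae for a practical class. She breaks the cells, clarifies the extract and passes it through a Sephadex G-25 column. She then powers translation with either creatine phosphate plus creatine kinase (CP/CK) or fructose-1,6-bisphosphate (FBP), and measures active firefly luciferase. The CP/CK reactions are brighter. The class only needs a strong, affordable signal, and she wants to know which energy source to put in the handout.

**Question 1. Does her result settle the choice?**

It applies only to gel-filtered lysate. CP/CK is self-contained, whereas FBP depends on the lysate's glycolysis, and the column probably removes small molecules that this pathway needs. In Pichia pastoris, skipping desalting can reverse the ranking, with FBP giving about twice the CP/CK yield. Adding back NAD and phosphate does not appear to be a substitute. Before rejecting FBP, she should remake the lysate without gel filtration or dialysis.

**Question 2. How should she repeat the comparison?**

She should resuspend washed cells at 1 mL per gram in 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. She then bead-beats them cold with 0.5 mm zirconia beads, starting with two 15-second cycles, and clarifies at 1,500 g for five minutes and 8,000 g for ten.

She desalts only a portion and tests both sources in both portions, starting at 20 mM with 35% lysate. Luciferase remains the reporter throughout, and every condition gets a no-template control.

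**Question 3. How does she reach a final recipe?**

In crude lysate, she runs all eight presence-or-absence combinations of 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate in triplicate. She keeps only what helps, since added NAD can lower yield.

Next she varies FBP, magnesium, buffer, nucleotides and potassium together in a central composite design, fitting squared and pairwise interaction terms. A starting point is 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. She tunes CP/CK separately.

After checking lack of fit and predicted R², she confirms the recipe in independent lysates and adopts crude lysate with FBP if it matches or beats her best CP/CK combination. The Pichia evidence is thin, and FBP has not been shown to win in Saccharomyces, so her own measurements must decide.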